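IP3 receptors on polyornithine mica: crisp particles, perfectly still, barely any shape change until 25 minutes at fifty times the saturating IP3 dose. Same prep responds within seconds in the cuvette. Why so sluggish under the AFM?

Most likely the polyornithine is holding the receptors too tightly. Crisp, motionless particles suggest many surface contacts, which can restrain the large cytosolic domains that must move. At that dose, more IP3 is unlikely to help.

I would work through these in order:

1. Weaken the adhesion. Try bare mica treated with 1 M KCl, 10 mM Tris-HCl, pH 8.0, for 30 minutes to reduce electrostatic binding, then rinsed into imaging buffer. It may not hold IP3 receptors, so also dilute the polyornithine tenfold and a hundredfold, rinse thoroughly and shorten adsorption. Accept some movement, and recover detail by aligning and averaging about ten particles at each time after IP3 arrives.
2. Check IP3 availability. It is highly anionic and can bind the coating, and an unmixed addition reaches the surface slowly. Exchange several cell volumes with premixed ligand, then test the recovered liquid in your cuvette assay.
3. Match the cuvette conditions, especially free calcium, ATP and temperature. Too little or too much calcium suppresses activation, as can magnesium added for adsorption.

The quickest test is to add IP3 in the tube, using imaging buffer, and deposit alongside an untreated control. If the treated particles already look different, the buffer is fine and the change is resolvable. If the recovered liquid is also active, surface restraint is very likely the answer.

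If weaker surfaces will not hold them, use receptors reconstituted into membrane patches, or sparse tethering on a biotinylated bilayer. Check an unscanned area at 25 minutes too, because that late change could be tip damage.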